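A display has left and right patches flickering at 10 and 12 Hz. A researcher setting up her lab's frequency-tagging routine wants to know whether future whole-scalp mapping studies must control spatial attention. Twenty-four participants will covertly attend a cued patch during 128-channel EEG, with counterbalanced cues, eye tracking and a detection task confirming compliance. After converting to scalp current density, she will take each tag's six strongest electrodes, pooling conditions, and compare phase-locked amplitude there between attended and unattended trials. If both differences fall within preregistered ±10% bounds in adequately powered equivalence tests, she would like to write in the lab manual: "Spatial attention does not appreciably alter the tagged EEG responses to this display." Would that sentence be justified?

I need to work out what a pass on both equivalence tests would cover. Eye tracking and the detection task deal with gaze shifts and failure to attend, and adequate power makes this more than a nonsignificant difference. Both tags lie in the alpha band, which attention modulates, but ongoing alpha largely averages out of a phase-locked measure. Selecting electrodes from pooled conditions favours neither condition. So I would believe the result at those electrodes.

Can six electrodes stand for the whole response, though? Picking the strongest sites works when the aim is to detect a tag with good signal, or when one source pattern simply scales up and down. Here the decision concerns whole-scalp maps, and flicker drives several visual areas. The largest response may well come from early visual cortex, where attentional modulation can be modest, while weaker lateral occipital or parietal responses may change proportionally much more.

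With ordinary voltages, volume conduction would mix some of those other sources into the peak electrodes. Scalp current density deliberately reduces that mixing, making each site mainly sensitive to nearby superficial cortex. That leaves the six sites even less able to speak for the rest. I can imagine a 3% change at the peak alongside a 30% change at a weaker site. Both tests could pass while attention reshaped exactly the maps her lab intends to study. I don't know that this happens, but her analysis cannot exclude it.

I therefore don't think the sentence would be justified. If the tests pass, I would write: "For this display, attention changed phase-locked scalp current density amplitude by less than 10% at each tag's six strongest electrodes. Other sites were not tested, so whole-scalp mapping studies should still control spatial attention."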